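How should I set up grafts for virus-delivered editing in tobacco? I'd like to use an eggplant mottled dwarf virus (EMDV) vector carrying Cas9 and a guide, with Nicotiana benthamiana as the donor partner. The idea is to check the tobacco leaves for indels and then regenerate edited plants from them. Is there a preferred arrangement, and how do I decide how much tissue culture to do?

Put tobacco on the bottom, let the graft heal for a week, and inoculate the N. benthamiana scion. Both arrangements survive well, which hides the difference: with a phytoene desaturase guide, tobacco leaves get about threefold more editing as rootstock than as scion. That gain isn't established for other guides, but start this way and sequence your own leaves.

Don't take the leaf percentage as your plant yield, because only about half that percentage of regenerants will be edited. Divide the number of edited plants you want by the leaf editing fraction, and grow at least double that many shoots.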